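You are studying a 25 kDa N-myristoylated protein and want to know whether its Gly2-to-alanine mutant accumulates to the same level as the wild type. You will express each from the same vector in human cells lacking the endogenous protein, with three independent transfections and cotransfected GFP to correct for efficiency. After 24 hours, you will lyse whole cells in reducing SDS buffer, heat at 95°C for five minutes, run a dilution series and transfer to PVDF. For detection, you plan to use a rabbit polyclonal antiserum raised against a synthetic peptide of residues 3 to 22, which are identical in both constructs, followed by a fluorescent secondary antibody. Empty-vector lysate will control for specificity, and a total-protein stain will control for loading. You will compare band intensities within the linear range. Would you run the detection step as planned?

A difference between my bands could arise before any antibody touches the membrane, but those routes are well covered. GFP corrects for transfection, the total-protein stain corrects for loading, and the dilution series keeps me clear of saturation. Losing myristate will probably move the protein off membranes, which would worry me with a mild extraction, but whole cells heated in SDS should yield both forms. There is no endogenous protein to contribute, and the empty-vector lane will expose unrelated bands.

Will a molecule of mutant then give the same signal as a molecule of wild type? Residues 3 to 22 are identical, but their immediate surroundings differ. In the wild type, the initiator methionine is removed and Gly2 carries a fourteen-carbon fatty acid, directly beside the first residue of the immunizing sequence. The mutant lacks that chain, as did the peptide the rabbit saw. The amide linkage survives heat, SDS and reducing agent, so the chain is still there on the blot, where it could obstruct nearby residues or hold them against the hydrophobic PVDF.

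A polyclonal serum offers some protection, since antibodies recognizing the far end of the peptide may be indifferent to the lipid. However, twenty residues hold few epitopes, and one can dominate the response. I have no information about which dominates here. If myristoylation halved binding, equal amounts of protein would look like a twofold excess of mutant, and a mutant that really accumulated to half the level would look normal. Both dilution series would still be linear, and all three transfections would repeat the error.

I cannot say that this serum is biased, and it may well be fine. But the possible bias follows exactly the difference I am studying, and none of my controls would reveal it. I would therefore change the detection step, using an antibody against a region far from the N terminus and checking it against the same empty-vector lysate. The rest of the experiment can stay as planned.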